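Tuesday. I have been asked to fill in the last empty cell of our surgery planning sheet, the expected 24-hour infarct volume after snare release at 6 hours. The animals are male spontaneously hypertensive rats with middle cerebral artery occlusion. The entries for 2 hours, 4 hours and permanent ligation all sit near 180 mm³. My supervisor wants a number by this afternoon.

I could copy 180 across, but that assumes an open artery can never be worse than a closed one. Those flat entries only mean there is nothing left to rescue. Damage from returning blood can begin later, with no earlier hint. For this model I should multiply the permanent value by about 1.5, so I will enter 270 mm³ and mark it provisional. That factor has slender support, and findings differ across labs. I will request a pilot of 6-hour release beside permanent ligation, confirming reflow and measuring both 24 hours after onset.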